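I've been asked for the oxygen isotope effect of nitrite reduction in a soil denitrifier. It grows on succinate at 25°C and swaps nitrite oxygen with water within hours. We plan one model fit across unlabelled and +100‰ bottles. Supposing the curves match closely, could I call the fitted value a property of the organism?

I'd be extracting one process by trusting my description of another. If that description is wrong, the free parameter compensates and the curves still match. Flavin radicals get undercounted like this when a binding partner, possibly by shielding, weakens an absorbance that the fit treats as constant.

Here I'm trusting the exchange equation, so I might publish its error as enzymology. In anammox, fitted isotope effects can shift with the water's label, probably through missed exchange. For this organism that's only a suspicion, with no known direction.

A true effect is independent of the label, which one joint fit can't test. I'll use four waters from unlabelled to +110‰ in triplicate, fit each bottle alone, and plot the estimates against water δ¹⁸O. If they're level I'll pool, and if they slope I'll report the spread as model uncertainty.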